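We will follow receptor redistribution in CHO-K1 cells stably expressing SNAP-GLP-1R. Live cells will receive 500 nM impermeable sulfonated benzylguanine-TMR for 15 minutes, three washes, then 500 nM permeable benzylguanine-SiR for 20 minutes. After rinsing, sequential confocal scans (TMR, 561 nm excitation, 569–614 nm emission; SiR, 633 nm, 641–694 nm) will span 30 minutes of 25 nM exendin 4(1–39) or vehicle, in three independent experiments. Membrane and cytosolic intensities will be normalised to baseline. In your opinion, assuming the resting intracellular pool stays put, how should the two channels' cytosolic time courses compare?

My first question is whether TMR fills the surface sites, because any left over would take up SiR and then internalise. At a rough SNAP rate constant of 10^4 to 10^5 per molar per second, 500 nM gives a half-time of about 15 to 140 seconds. Fifteen minutes is therefore at least six half-times, leaving around 1% or less. Substrate should not run out either: 200 µL holds 100 pmol, against roughly 0.2 pmol of receptor on 100,000 cells carrying a million each. A substantially slower sulfonated substrate, or receptor delivery during the SiR step, could leave some surface SiR, but I expect a minor share, visible as a rim at baseline.

Could TMR masquerade as SiR as it enters the cell? TMR absorbs essentially nothing at 633 nm, so sequential scanning keeps its emission tail out of the SiR image. SiR is weakly excited at 561 nm, but emits negligibly at 569–614 nm. Leakage would need to be a sizeable fraction of the signal to mimic redistribution, and I expect roughly a percent or less.

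With 25 nM exendin 4, a potent agonist that drives internalisation within minutes, I expect cytosolic TMR to rise clearly as puncta appear, probably beginning to level off by 30 minutes, while membrane TMR falls. Cytosolic SiR should stay near its baseline of 1 and resemble vehicle, apart from slight bleaching. Both channels should be roughly flat with vehicle. The exact TMR fold increase will depend heavily on its low starting value.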